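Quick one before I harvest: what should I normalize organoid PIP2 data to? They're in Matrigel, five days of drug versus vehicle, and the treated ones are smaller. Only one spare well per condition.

Normalize to PI in the same extract, assuming you're using LC-MS. It corrects for the smaller organoids, whereas protein would be skewed by Matrigel.

1. Remove the medium, quench directly in cold acid, and add internal standards before extracting. Skip Matrigel recovery on live organoids, since PIP2 changes quickly.
2. Measure PC or PS too, and use that instead if the drug shifts PI relative to it. Save about 10% of each extract before derivatization for this.
3. Use each spare well for DNA, such as PicoGreen, as a rough check on cell number. One well is too noisy to be your denominator.

Photograph all wells first to record size and any dying organoids, and take a cell-free Matrigel dome through both assays as a blank.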